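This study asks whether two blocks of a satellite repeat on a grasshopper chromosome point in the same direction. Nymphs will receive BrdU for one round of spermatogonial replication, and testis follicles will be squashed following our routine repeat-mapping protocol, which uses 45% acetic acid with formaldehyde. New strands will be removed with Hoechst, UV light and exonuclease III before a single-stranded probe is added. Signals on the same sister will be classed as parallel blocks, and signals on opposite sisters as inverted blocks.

Fix the follicles in 13% acetic acid/4% formaldehyde for 4–5 minutes, replacing the routine mixture. Even brief exposure to 45% acid can allow BrdU-independent hybridization, probably by creating breaks through which exonuclease III attacks parental strands too. A block could then label both sisters, making its direction unreadable.

Before assigning orientations, process follicles without BrdU identically and require essentially no signal. The recipe comes from experience with fly testes and needs validating in grasshoppers. If the control fluoresces, reduce the acid until it is blank and the chromatids are still distinguishable.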